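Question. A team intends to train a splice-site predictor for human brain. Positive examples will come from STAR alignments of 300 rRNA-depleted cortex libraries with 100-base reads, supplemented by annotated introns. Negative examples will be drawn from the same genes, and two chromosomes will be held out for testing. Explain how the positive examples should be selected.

Model answer. The labels are another program's inferences, made on a reference containing many near-duplicates. A program that is free to skip ahead can improve an imperfect match by skipping into a duplicate. Because the opportunity is built into the reference, more data reproduce the error instead of averaging it away.

STAR does this with unspliced reads from nearby repeats, creating false introns. Depleted brain libraries, being rich in intronic RNA, have a suspect share of spliced alignments roughly five to eight times that of poly(A) libraries. The predictor could learn repeat sequence as a splicing signal, and the held-out chromosomes, labelled in the same way, would reward it.

Motif, overhang and recurrence filters are insufficient, since the false introns can meet them all. The team should screen each library with EASTR before collecting labels. This aligns the 100-base windows surrounding each pair of splice sites and, for similar pairs, counts genomic hits for the matching segments and for the 30-base sequence spanning the join. Flagged junctions should be excluded from both training and test positives. The annotated introns need the same screen, because catalogs can contain hundreds of suspects.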